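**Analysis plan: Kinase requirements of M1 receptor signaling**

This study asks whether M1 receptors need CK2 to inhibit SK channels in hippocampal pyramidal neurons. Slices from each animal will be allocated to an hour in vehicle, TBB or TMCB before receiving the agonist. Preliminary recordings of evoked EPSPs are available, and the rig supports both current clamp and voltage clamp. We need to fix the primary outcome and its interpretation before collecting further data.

The primary outcome will be the apamin-sensitive tail current remaining, F = (I_agonist − I_apamin)/(I_baseline − I_apamin), recorded under voltage clamp with 100 nM apamin applied last. We will estimate inhibitor–vehicle differences with confidence intervals, and movement toward 1 will support CK2 dependence.

EPSP decay will be secondary because CK2 inhibitors can slow it independently of SK channels. Normalizing after incubation conceals this, so the agonist can seem blocked while still suppressing SK current. Since laboratories' findings vary, we will check raw decay during inhibitor wash-in, with and without apamin.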